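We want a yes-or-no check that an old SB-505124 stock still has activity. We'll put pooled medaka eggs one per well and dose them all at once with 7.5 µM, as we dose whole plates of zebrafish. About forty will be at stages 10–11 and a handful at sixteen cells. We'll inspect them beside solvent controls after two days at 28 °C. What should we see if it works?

Yolk and oil droplets can conceal early defects, but you will be looking late enough to see them.

Dosing everything together does carry over an assumption from another species, that the youngest embryos can tolerate treatment. Such tolerance needn't transfer, and medaka given this drug before the blastula stage are reported to disintegrate, for reasons unknown. You may well lose your sixteen-cell handful.

That would distort a survival estimate, but you are asking only whether the stock can produce the characteristic defects. Your forty blastulae will answer that in their own wells, whatever becomes of the others.

Go ahead with the whole batch, using 7.5 µM and leaving it in. An active stock should give intact embryos with missing somites, severe central nervous system defects and often cyclopia. If you see those beside normal controls, your answer is yes.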